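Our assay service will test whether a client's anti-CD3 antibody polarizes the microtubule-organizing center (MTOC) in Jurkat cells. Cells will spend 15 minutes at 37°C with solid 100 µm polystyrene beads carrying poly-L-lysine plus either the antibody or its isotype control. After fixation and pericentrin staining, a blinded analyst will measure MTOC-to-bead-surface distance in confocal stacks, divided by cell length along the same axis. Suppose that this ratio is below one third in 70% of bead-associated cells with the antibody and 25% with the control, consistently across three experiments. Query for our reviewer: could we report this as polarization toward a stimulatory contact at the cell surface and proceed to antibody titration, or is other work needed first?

Picture a Jurkat cell meeting a bead. The cell is roughly 12 µm across, so a 100 µm bead presents an almost flat wall. A small bead could be engulfed, making closeness to the MTOC ambiguous, but this one cannot be swallowed, and the cell cannot crawl into solid polystyrene. The contact stays at the cell surface, and fifteen minutes is enough for the MTOC to move there.

During fixation and washing, loosely attached cells are lost and never scored. Could that select the result? Poly-L-lysine provides attachment in both groups, and it is hard to see how washing alone would enrich bead-facing MTOCs from 25% to 70%. The isotype beads also account for effects of adhesion and nonspecific antibody binding. The percentages describe bead-associated cells, which is the population the claim concerns.

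Under the microscope, polystyrene bends light and can distort views through the bead. However, both groups share those optics, and the measurement only has to place a bright pericentrin spot within a third of a cell. Activated cells also spread and flatten, shortening the raw distance to the bead, but dividing by cell length along the same axis largely accounts for that. Blinding guards against generous scoring.

Last comes the count. A point placed randomly in a sphere falls within the nearest third of its diameter about 26% of the time. Real cells are not perfect spheres, but the control sits about where unpolarized cells should. The antibody result is far above that and repeats across three experiments.

Yes, report this as antibody-induced MTOC polarization toward the stimulatory surface contact in bead-associated cells, and proceed to titration. The design supports that reading with good confidence, and no other work is needed first.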